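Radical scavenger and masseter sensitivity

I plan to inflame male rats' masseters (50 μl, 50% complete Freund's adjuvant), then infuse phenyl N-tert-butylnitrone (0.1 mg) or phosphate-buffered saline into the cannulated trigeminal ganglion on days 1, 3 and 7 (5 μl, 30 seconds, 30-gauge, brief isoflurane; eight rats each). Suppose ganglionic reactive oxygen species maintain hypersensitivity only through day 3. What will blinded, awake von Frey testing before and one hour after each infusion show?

Consider what a ganglion neuron goes through on each test day. It has been receiving input from inflamed muscle, and the baseline test captures that sensitized state. Then come a few minutes of isoflurane and 30 seconds of fluid arriving nearby. Five microlitres is appreciable for a rat ganglion, so brief pressure and altered firing are plausible, but the fluid disperses over minutes and the rat wakes quickly. By one hour, little anaesthetic remains.

To mimic or mask the drug, those disturbances would have to move thresholds by a good fraction of the inflammatory drop and last the whole hour. That is unlikely. Repeated needle entry could cause some cumulative injury, but your saline rats receive the same treatment, and each day's baseline would expose substantial drift.

Meanwhile, the scavenger enters the neuron readily because it crosses membranes. It starts at roughly 110 mM in the injectate and is diluted and cleared, so I wondered whether it could simply numb the ganglion or disappear too soon. Any osmotic disturbance should fade early, whereas even a hundredfold dilution leaves about a millimolar, and one hour is a reasonable time to catch its action. A lasting nonspecific block seems less likely and would show up as a threshold rise on day 7 too. Between sessions the drug clears while the muscle stays inflamed, so the neuron should be sensitized again at the next baseline.

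Under your supposition, expect low pre-infusion thresholds in both groups on days 1 and 3. One hour later, thresholds should rise toward pre-inflammation values in the scavenger group, probably incompletely, with little change after saline. On day 7, hypersensitivity will probably persist, perhaps somewhat eased, but neither infusion should shift it appreciably. Check that day 7 baselines are still below pre-inflammation values, since that makes the late lack of effect informative.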